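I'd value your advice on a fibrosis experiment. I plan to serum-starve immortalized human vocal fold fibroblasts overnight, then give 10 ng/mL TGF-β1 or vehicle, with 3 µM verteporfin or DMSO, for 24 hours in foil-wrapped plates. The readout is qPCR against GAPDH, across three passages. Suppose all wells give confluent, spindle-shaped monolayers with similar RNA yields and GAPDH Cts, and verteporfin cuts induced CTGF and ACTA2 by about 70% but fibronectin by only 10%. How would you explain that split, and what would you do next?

Toxicity deserves a look, since verteporfin can damage cells, especially in light. However, a 70% fall through cell loss would need to escape GAPDH normalisation, and your foil-wrapped monolayers, RNA yields and Cts are all preserved. Fibronectin is also largely spared, so general damage is unlikely.

Timing could contribute. CTGF mRNA turns over in roughly a few hours, whereas fibronectin mRNA can last around a day. But with simultaneous dosing, stability mainly protects the pre-existing pool. If TGF-β1 raises fibronectin roughly threefold, blocking induction would lower the total by 67%, so your 10% represents only about 15% of the increment. Induction would have to be very weak to hide a strong block. Your roughly 0.4 nM TGF-β1 is near saturating, and verteporfin should enter within an hour or two, leaving little escape time in 24 hours.

The likeliest explanation is differential dependence: CTGF and ACTA2 rely heavily on YAP/TAZ, while fibronectin is sustained by other TGF-β outputs, such as Smad and JNK signalling. Next, I would test YAP/TAZ double knockdown, since verteporfin is not fully specific, with ANKRD1 and CYR61 as pathway markers. Add a 6, 24 and 48 hour time course, and measure α-SMA protein and deposited EDA-fibronectin.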